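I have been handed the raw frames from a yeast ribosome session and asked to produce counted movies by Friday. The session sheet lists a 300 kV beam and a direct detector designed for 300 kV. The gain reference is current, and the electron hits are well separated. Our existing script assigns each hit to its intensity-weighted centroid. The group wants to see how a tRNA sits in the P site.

Is there any reason to change the script? Centroids become a problem when a sensor like this runs at 120–200 kV. Large hits are then more common, and their faint tails, probably backscatter, displace the calculated position. In that case I would share each large hit's count evenly among its pixels.

This session ran at the sensor's design voltage, however, so special handling would gain little, and spreading every hit would make things worse. I will run the centroid script unchanged and send the movies on for motion correction.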